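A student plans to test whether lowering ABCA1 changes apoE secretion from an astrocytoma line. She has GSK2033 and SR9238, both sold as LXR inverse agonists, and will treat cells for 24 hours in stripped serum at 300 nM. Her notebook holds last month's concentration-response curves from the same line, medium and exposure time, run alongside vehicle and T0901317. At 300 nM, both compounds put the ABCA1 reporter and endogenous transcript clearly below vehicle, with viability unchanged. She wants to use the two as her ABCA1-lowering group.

**1. When can a group of LXR "inverse agonists" mislead?**

It can mislead when membership rests only on a published label or a shared scaffold. Close analogues can favour different coregulator complexes and move the same promoter in opposite directions. BE1218 carries the same label as these two relatives, for instance, yet can partially activate an astrocytoma ABCA1 reporter. Direction therefore has to be measured in the intended cells.

**2. Does that difficulty arise here?**

It does not. Her curves already show the direction of each compound in this line, in this medium, at her chosen time and concentration. The endogenous transcript agrees with the reporter, and the cells remain healthy. Both compounds are established suppressors under the conditions she will use.

**3. How should she proceed?**

She should keep the group as planned. She treats replicate cultures with each compound at 300 nM, includes matched vehicle wells, and measures secreted apoE after 24 hours. She then compares each treatment with vehicle in the usual way, with no further classification needed.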